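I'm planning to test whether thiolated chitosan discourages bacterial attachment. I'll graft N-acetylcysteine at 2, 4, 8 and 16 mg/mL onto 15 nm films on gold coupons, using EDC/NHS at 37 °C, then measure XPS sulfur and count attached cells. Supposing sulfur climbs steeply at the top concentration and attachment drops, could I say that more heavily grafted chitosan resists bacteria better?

Best answer: Your argument turns everything the detector sees into an amount of one product. If a second route yields the same signal, that amount comes out too high, especially when the real product is scarce. For example, dilute microbial cultures can make nitrite, a proxy for benzene breakdown, before consuming any benzene, probably by using medium additives instead.

Your second route is sulfur bonding directly to the coupon. At high concentrations the thiol seems to dislodge ultrathin chitosan and occupy the gold, so a steep rise may signal that the coating is coming off. You might be crediting grafted chitosan for the behaviour of bacteria on thiol-covered metal. That result alone wouldn't support your claim.

Decide which concentrations leave the film intact before growing any cells. Measure dry thickness against a buffer-only coupon and keep Au 4f in the quantification, expecting about 0.4 atomic percent gold or less from sound films. Drop conditions that show thinning with rising gold, or a thiolate peak at 162 eV. Watch your 8 mg/mL samples particularly, since film loss begins before thiolate is detectable. Then run the attachment assay on the conditions that pass, include an EDC/NHS-only control, and plot the counts against just the 164 eV share of the sulfur.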